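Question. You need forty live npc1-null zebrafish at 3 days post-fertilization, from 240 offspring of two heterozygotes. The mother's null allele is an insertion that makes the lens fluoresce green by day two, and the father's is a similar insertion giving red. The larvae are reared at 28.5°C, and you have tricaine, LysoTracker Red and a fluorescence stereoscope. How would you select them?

Model answer. Picking by fluorescence can mislead when wanted and unwanted individuals both absorb a label, and differ mainly in how fast they lose it. LysoTracker behaves that way at this age: npc1 mutants are barely brighter at first, and their olfactory placodes stand out after about two hours in dye-free water.

That difficulty requires a signal shared with the siblings. Here each null allele makes its own colour, so only larvae with two null copies can show both. No stain or waiting period is needed. Anesthetize small batches in 0.16 mg/ml tricaine, inspect the lenses in both channels, and keep forty of the roughly sixty double-positive larvae.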